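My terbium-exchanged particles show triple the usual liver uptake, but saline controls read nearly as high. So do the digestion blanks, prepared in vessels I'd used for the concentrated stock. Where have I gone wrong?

The likely mistake was reusing the stock vessels. High digestion blanks point to terbium carryover, so this run can't tell you whether liver uptake changed.

To locate it, run fresh acid directly, then blanks digested in new and old vessels.

- If only the old vessels read high, reserve them and their caps for stocks, since acid cleaning may leave residue.
- If everything reads high, rinse with 2% nitric acid. A falling signal suggests instrument memory, while a steady one calls for fresh reagents.

Then digest spare liver in new vessels with three blanks and a spiked control, running low samples first. Don't rely on blank subtraction, because carryover varies between vessels. Existing digests are compromised, so without spare tissue you'll need to repeat the experiment.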